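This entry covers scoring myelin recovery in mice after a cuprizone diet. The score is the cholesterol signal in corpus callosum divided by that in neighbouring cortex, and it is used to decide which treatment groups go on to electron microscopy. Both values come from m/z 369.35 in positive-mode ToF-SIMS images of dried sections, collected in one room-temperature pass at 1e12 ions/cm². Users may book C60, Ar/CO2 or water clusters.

The denominator is grey matter, where a poorly chosen beam can almost lose cholesterol, inflating the score and making it unstable.

1. Start with water clusters, because they detect cortical cholesterol clearly and seem less affected by the matrix. At 70 keV, use about 20,000 molecules to reach 0.20 eV/u.

2. Do not pick Ar/CO2 for its softness. Counts also require ejection and ionisation, and 40 keV C60 outperforms 70 keV Ar/CO2 here while fragmenting more. Even C60 nearly misses cortex in some labs.

3. Verify the beam on spare brain, since supporting evidence is thin. At equal dose, average counts / (dose × area) over about five fresh areas per region for each beam. Water's superiority on films and in negative mode does not settle this ranking.

4. Check control scores against independently measured cholesterol concentrations, because suppressed cortex can masquerade as abundant myelin. Recheck any blank cortex with water.

5. Score every group with the same verified settings before selecting any for microscopy, so that beam differences cannot pass for recovery.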